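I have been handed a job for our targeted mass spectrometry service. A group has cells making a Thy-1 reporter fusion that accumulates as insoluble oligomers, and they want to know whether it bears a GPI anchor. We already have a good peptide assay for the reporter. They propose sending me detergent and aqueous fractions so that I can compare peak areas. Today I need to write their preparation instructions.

Normally I would request native Triton X-114 fractions, but oligomers could hold anchored reporter in the aqueous fraction, probably by shielding the lipid. My instrument would faithfully measure a misleading split. Unfolding the detergent fraction afterwards would not recover what had already gone elsewhere.

So I need the whole lysate in 3 M guanidine hydrochloride for 45 minutes at room temperature before anything is separated. That creates a second problem, because the anchor-cleaving enzyme PIPLC may do nothing even after dilution to 0.5 M.

The first separation can be my cleanup. I will have them dilute to 0.5 M with Triton X-114 buffer, warm to 37°C, spin and draw off all the aqueous layer. Adding 550 µL of 0.1% detergent to the remaining 50 µL leaves about 0.04 M. After chilling until clear, paired tubes get 8 U PIPLC or none for 2.5 hours at room temperature, followed by another separation and methanol/chloroform precipitation.

I will look for enzyme-dependent depletion of detergent-fraction peptides. Support for these conditions is narrow, so I will monitor an endogenous anchored protein too and report no percentage anchored.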